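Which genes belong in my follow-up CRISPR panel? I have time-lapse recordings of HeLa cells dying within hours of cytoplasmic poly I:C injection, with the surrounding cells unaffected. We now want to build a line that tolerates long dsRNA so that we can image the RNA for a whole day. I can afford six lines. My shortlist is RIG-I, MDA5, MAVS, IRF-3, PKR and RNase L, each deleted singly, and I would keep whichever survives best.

Spend some of that budget on the endosomal pathway and a double knockout. Your shortlist assumes that RNA is sensed only where the needle puts it, and unaffected surrounding cells do not establish that.

In HeLa, PKR activation alone kills roughly half the cells. It also drains cFLIP by stopping protein synthesis, so endosomal TRIF signalling, normally almost harmless, can activate caspase 8 and kill nearly all the rest. Your panel would miss that partner, and you might bank a line that is incompletely protected.

I would make PKR, TRIF, PKR/TRIF, TLR3 and MAVS knockouts, plus a second independent double knockout clone. RIG-I, MDA5 and IRF-3 are individually dispensable for this death, and MAVS is enough to check that branch.

Before ordering, inject wild-type cells after six hours in 20 mM ammonium chloride or, separately, 20 µM chloroquine. Better survival with stress granules preserved supports an endosomal contribution. Then compare the finished lines with wild type throughout hours 3 to 24.

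Expect the double knockout to be your imaging line. TLR3's role is still an inference, which its own knockout will test.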